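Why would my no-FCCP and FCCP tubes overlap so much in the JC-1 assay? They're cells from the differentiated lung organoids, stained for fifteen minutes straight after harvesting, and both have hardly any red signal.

Most likely your untreated cells never built up red signal, leaving FCCP nothing to remove. Red aggregates need both enough dye and polarised mitochondria, so I'd consider these causes in order:

- The dye may not have loaded. Fifteen minutes is on the short side, especially with clumps or residual matrix. Stain single cells with 2 µM JC-1 for 30 minutes at 37°C, titrating up to 10 µM if needed. Mix fresh stock thoroughly into warm medium, as it precipitates easily.
- Harvesting may have depolarised the cells. Stop digesting as soon as most cells are single, allow 30 to 60 minutes of recovery in warm medium, and gate on live cells with DAPI.
- The settings may be hiding the red. Use 488 nm excitation with roughly 530 and 585 nm detection, check compensation, and read promptly without fixing.

The quickest test is to stain a healthy cell line alongside, with and without 10 to 20 µM FCCP in serum-free medium. If it separates, the problem is your organoid preparation, whereas no red in either sample points to the dye or instrument. Weak green in your existing data also suggests poor loading, while bright green fits depolarisation better.

If the preparation is at fault and these are adult alveolar organoids, check the medium. LATS inhibition with CHIR99021 and growth factors withdrawn can make them hard to dissociate unharmed. Try the inhibitor in complete expansion medium, identifying AT1-like cells in the resulting mixture by AGER. Better mitochondrial signal isn't assured, so recheck with FCCP.

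If it still fails, try 20 to 50 nM TMRM, which loads more predictably, or image it in intact organoids before and after FCCP to avoid harvesting altogether.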